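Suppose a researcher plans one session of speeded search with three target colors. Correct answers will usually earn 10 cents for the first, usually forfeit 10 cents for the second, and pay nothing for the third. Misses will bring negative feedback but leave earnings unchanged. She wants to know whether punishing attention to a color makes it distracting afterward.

1. Should she fine misses heavily to keep people searching?

No, because finding the costly color would then save money, rewarding attention. In this task, people get about two-thirds of those targets right without fines, though responding weakens late.

2. How should she compare the colors?

She should always train the color with the fewest correct answers, then measure distraction against the unpaid one. Here, the costly color distracts no more than that baseline.

3. When should she proceed?

She should pilot the full training, tracking accuracy across blocks and asking which color lost money. If responding persists and either measure shows learning, she proceeds.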